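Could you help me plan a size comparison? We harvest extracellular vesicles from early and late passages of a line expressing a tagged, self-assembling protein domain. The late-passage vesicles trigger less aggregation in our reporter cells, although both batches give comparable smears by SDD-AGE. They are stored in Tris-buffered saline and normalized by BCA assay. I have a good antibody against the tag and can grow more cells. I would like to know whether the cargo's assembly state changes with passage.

It could have changed considerably. Your gel loses detergent-sensitive complexes and cannot distinguish small oligomers well. I would capture them by light glutaraldehyde treatment of whole vesicles, then size them by SDS-PAGE.

Start by growing both passages alongside cells in which the domain is exclusively soluble. Collect vesicles and lysate from all three. The soluble-only vesicles matter most among the controls, because cross-linking can turn their cargo into a diffuse smear that their lysate never shows, perhaps through close packing. With only a lysate control, you might score that background as aggregates.

Resuspend the new pellets in PBS, as your Tris buffer would quench the reaction. Replace BCA normalization with matching by tag signal, since cargo per microgram can differ severalfold.

For each reaction, use 10 µL of vesicles and 5 µL of newly prepared 0.015% glutaraldehyde, with no detergent present. Leave this 0.005% mixture at 37°C for 15 minutes, then add 1 µL of 1 M Tris-HCl, pH 8. On the first run, try neighboring concentrations too, and choose one that displays oligomers without creating multimers in the soluble-only lysate.

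Denature with SDS sample buffer, resolve on 4–12% Bis-Tris, and wet-transfer onto PVDF without trimming the top. Detect the tag and a vesicle marker. Include untreated samples to confirm loading, and vesicles sonicated before treatment to see whether bands persist without confinement. Treat donor lysates at 10 µg total protein, but do not let them stand in for vesicles.

Assign approximate subunit numbers from the ratio of apparent band mass to apparent monomer mass. For several independent harvests, express monomer, discrete oligomers, and larger species as fractions of each lane.

Incomplete reaction and binding partners distort the sizes, and long resistant polymers still require SDD-AGE. Support for oligomer size driving activity is slight, so check particle numbers at both passages before drawing that connection.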